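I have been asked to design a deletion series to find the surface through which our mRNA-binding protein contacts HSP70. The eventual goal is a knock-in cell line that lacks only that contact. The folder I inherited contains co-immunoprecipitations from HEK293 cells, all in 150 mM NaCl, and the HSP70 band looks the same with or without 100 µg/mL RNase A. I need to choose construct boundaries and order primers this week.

The whole design assumes a protein contact, which these blots cannot establish. A compact particle could hide bridging RNA from the enzyme at this salt. I might then map an RNA-binding surface and mistake it for the HSP70 site.

Before ordering, I will adjust pairs of lysate aliquots to 150, 450 and 600 mM NaCl. One of each pair gets 100 µg/mL RNase A, and the other gets buffer. The salt must be present during digestion to loosen the particles. I will try 30 minutes at 25 °C and measure surviving RNA, since that incubation is unvalidated. After identical pull-downs and washes, I will divide HSP70/bait with RNase by HSP70/bait without it at each concentration, over about four experiments.

The highest salt whose control keeps HSP70 counts most. If digestion releases it there, the link depends on RNA and the project needs rethinking. If it stays, especially while another partner leaves, mapping is reasonable, although direct contact remains unproven. If salt alone removes it, I will try an intermediate concentration. How common shielding is remains unknown, so I must test our protein.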